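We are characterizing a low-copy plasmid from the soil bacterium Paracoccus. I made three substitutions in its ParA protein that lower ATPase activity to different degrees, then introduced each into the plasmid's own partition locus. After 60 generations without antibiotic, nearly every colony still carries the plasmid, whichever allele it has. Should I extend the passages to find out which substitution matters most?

Change the layout first. Partition genes expressed next to their centromere can hide substantial defects, even when transcribed constitutively. Supply each parAB operon from a separate, compatible low-copy vector to a centromere-bearing plasmid stripped of partition and killing genes. Tune expression until wild type stabilizes fully, include empty vector, and select only for the supplier. Rank alleles by L = 1 − (Fₙ/F₀)^(1/n), with F the carrier fraction and n the generations elapsed. Small effects can become hundreds-fold in mini-F, but that may not transfer to Paracoccus, so compare and report both layouts.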